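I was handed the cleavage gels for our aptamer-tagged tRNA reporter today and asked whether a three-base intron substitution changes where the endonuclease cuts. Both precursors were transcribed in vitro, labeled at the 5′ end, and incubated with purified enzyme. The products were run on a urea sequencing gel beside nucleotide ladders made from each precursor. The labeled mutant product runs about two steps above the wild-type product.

My first question is which molecule I am looking at. A slower band would be ambiguous if it were an intron circle, because circles can stay structured in urea and would carry the substituted bases. I would then need junction sequences before suggesting a different cut.

Here the label is at the precursor's 5′ end, so the visible product is the linear 5′ fragment. With unchanged cleavage, both constructs would release the same exon piece, containing none of the substitutions. Neither transcript has been through a cell to acquire modifications. Identical fragments would run together, so I can read this shift as length in the ordinary way.

I will count each product's position against its own ladder, allowing for any difference in end chemistry, and map that position onto the precursor. If the count confirms two steps, I will report that the mutant's 5′ cut lies two nucleotides farther downstream. This label does not locate the 3′ cut, so my statement will cover only the 5′ site.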